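A process can reach a convincing halfway point and go no further, so measuring there inflates success. That connects two things I've been reading.

Cohesin, a ring-shaped protein complex, is scored as loaded when DNA stays with it through cold salt washes. But an intermediate holds on just as well, enclosing the DNA before loading is complete. It takes prolonged warm salt to tell them apart.

Hydra polyps of the AEP strain, with head and foot removed and a wound held open, turn on Wnt genes as other strains do. Yet they don't sprout the extra heads that those strains make, possibly owing to stronger inhibition.

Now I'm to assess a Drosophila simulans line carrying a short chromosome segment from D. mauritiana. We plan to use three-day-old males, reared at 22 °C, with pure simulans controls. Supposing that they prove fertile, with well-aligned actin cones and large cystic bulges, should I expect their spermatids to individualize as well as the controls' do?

Those cones are another midpoint, silent about whatever fails afterwards. They match the cold-stable DNA and the Wnt signal, whereas I care about finished sperm. Offspring prove only that some cysts finish, so I could miss a real incompatibility. A melanogaster mutant can look this good with about half its cysts failing, though the evidence is slight and can't predict my line's rate.

I'll leave the expectation open and book the electron microscope. In cross-sections from several males, I'll stage mature cysts against controls, then score individual membranes and cytoplasm clearance separately. Both must match controls, within a margin I'll write down now, before I call the line normal.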